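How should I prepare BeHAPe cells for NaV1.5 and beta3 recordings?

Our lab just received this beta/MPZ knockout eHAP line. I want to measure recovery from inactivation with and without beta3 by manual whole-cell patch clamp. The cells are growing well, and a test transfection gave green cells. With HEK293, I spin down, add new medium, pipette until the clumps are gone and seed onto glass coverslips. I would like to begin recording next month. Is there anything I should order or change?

Best answer: Order 10 µm nylon mesh and start conditioning medium now. Fresh medium and pipetting shear make this line bleb, sometimes so badly that nothing seals. Adding beta3 back will not rescue it, as the cause is probably an off-target mutation.

1. Take a culture to confluence in IMDM with 10% serum and leave it one more week. Filter its medium (0.22 µm) and keep it at 4°C. Younger medium is an untested substitute.
2. Work with the larger diploid cells, which appear spontaneously. Sort on forward and side scatter, since Hoechst is toxic to them.
3. Reverse-transfect with your GFP tracer. Roughly 30% should turn green.
4. Lift with Versene 24 hours later. Do both the wash and the resuspension in conditioned medium.
5. Run the cells through the mesh at once, and pipette only lightly afterwards. The mesh does the separating, whereas a 35–40 µm strainer passes small clumps.
6. Seed several 35 mm tissue-culture plastic dishes in conditioned medium, trying a few dilutions so that cells stay apart overnight. Test your coverslips before relying on them.
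7. Patch 12–16 hours after seeding (24 at most), within 36–48 hours of transfection.
8. Put only one dish into bath solution at a time. You have about 30 minutes, including sealing and stabilization, so you may get one cell per dish.
9. Pick smooth, similarly bright cells and use 1.5–2 MΩ pipettes. Accept 5–10 pF, 1–12 nA, access resistance under 6 MΩ and compensation over 90%. Because you are selecting on expression, current density cannot tell you about trafficking.

If most cells have blebs, check your medium, pipetting and bath time first. This is a partial fix based on one lab's observations. Conditioned medium and low shear are best supported, while Versene and the overnight rest have no reported comparison with alternatives. No seal rate has been reported either, so run a pilot day.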